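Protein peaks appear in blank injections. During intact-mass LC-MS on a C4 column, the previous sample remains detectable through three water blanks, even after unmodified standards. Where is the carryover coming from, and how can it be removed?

The protein is most likely sticking to the C4 column or its inlet frit, with the injector next. Water blanks clean neither well.

Run the gradient without cycling the injector. A persisting peak implicates the column, while one appearing only with injections points to the needle, loop, valve or a contaminated blank, so try a fresh vial.

For the column, divert to waste and run several rapid cycles from 5 to 95% acetonitrile with 0.1% formic acid, at 60 °C if permitted. Cycling clears protein better than a long hold. Follow with 75% isopropanol at reduced flow.

For the injector, wash with equal parts water, acetonitrile and isopropanol containing 0.1% formic acid.

Then load tenfold less, since 50 to 100 ng usually suffices. If carryover persists, replace the guard, column or rotor seal, whichever is implicated.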